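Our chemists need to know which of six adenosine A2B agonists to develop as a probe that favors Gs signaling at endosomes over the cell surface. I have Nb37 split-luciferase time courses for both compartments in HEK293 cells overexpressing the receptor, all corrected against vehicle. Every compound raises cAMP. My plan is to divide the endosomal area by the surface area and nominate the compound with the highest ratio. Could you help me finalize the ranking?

Hold the nomination until you have isolated Gs in both compartments. Nb37 also responds to Gq/11 activation, which can supply most of A2B's endosomal signal and an early part of its surface signal. Your top compound could simply be the best at driving endosomal Gq/11. Neither vehicle correction nor cAMP rules that out.

1. Divide each cell suspension between 1 µM YM-254890, which inhibits Gq/11, and matched 0.1% DMSO. Incubate for 30 minutes at 37°C and do not wash either out.
2. Collect 5 minutes of baseline, add each agonist or vehicle, and record for another 30 minutes.
3. Within each pretreatment, compute mean(L/L₀, agonist) − mean(L/L₀, vehicle), where L is luminescence and L₀ is the well's mean baseline.
4. Examine the whole curves, then build your ratios from the inhibitor-treated areas. Set aside any ratio whose denominator is near noise.

The evidence for this effect comes from just two receptors at high agonist concentrations, so check each compound against its DMSO trace. Before committing, confirm that your favorite gives no response with inhibitor in Gαs/Gαolf double-knockout cells.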